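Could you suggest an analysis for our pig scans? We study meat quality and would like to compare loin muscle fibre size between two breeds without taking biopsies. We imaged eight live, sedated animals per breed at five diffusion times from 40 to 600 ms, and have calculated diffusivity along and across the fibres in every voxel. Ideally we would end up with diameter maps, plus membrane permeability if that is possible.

Use the random permeable barrier model, and spend your effort on its free diffusivity, D0. Borrowing the along-fibre value probably overestimates D0, yielding undersized, overly permeable fibres.

Start with each pig's loin-averaged radial curve, leaving D0, time scale τ and membrane density ζ free. Find the ratio of D0 to mean axial diffusivity above 50 ms. Human legs give roughly 0.9, without histological backing, so establish your own and check that the breeds agree. Pin each animal's D0 to the cohort ratio times its axial mean, and bracket τ around the regional estimates.

For each voxel, take the median best match from 100 random dictionaries of 1,000 curves, using ζ of 0.1–3 and independent, data-matched noise. Diameter is 2√(D0·τ)/ζ.

Even random parameters produce convincing sizes, so compare your results with random draws and the regional fits. See whether the breed ranking survives moving D0 by ±10%. If τ collects at its minimum, D0 may be high, and at its maximum, low. Leave permeability out, because it largely restates your constraints.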